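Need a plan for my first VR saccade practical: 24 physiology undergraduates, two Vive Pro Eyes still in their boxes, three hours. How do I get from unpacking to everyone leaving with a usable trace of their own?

Unpack and test at least a week ahead, because installation could swallow the whole practical. On the day, run twelve students per headset in ten-minute slots, ideally with a demonstrator at each station. Switch the headsets on early, since cold lenses fog.

Allow a day for setup and another for the task. Each headset needs its own Windows PC with a suitable graphics card and DisplayPort, plus SteamVR and the SRanipal runtime. You also need a recording program, typically built in Unity with the SRanipal SDK, so borrow a working one if you can. Log gaze direction, validity, timestamps and target position to CSV, using the eye data callback to get the full 120 Hz. Two seated stations can share one pair of base stations.

Keep the task to about two minutes: 40 horizontal target steps of 5, 10, 15 and 20 degrees, staying within 15 degrees of centre, at unpredictable intervals with the head still. Prepare a script that plots eye and target position immediately, and rehearse everything with two colleagues, one wearing glasses.

I would divide the class time like this:

- Use the first 20 minutes to explain and demonstrate, and let students privately opt out or mention photosensitive epilepsy.
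- Spend 120 minutes recording in groups of three, rotating participant, operator and note taker. Each slot covers fitting, calibration, recording, checking the plot and wiping down. Waiting groups analyse a sample file, then their own.
- Reserve 20 minutes for repeats.
- Finish with 20 minutes comparing latency, amplitude and peak velocity.

A usable trace shows clear steps following the target with few gaps, and latencies around 200 milliseconds, plus some system delay. At 120 Hz, small saccades span only a few samples, so treat peak velocities as approximate.

Show operators how to fold down the rubber flaps at the bottom of the headset as it goes over glasses. Frames can push them over the tracker's illuminators even when the view looks clear. Most glasses wearers should then calibrate, though with noisier traces.

When calibration fails, adjust headset height and lens spacing, check for flaps and fog, then clean the lenses and retry. Only then try without glasses, if the target remains visible. Ask students beforehand to skip mascara and wear contacts if they have them, and keep the sample file for anyone who cannot be tracked.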